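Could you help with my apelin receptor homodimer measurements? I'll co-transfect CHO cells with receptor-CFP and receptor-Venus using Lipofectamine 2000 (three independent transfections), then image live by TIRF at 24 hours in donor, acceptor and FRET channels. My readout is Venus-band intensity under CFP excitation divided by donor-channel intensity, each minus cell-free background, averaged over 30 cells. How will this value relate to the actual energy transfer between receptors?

Consider what reaches your FRET channel under CFP excitation. Besides sensitized Venus emission, it collects the long tail of CFP emission and light from Venus that was excited directly. Both come from the cells, so subtracting cell-free background removes neither.

These contributions are large. With typical filters, CFP bleed-through is very roughly 30 to 60% of the donor-channel signal, which alone would give a ratio of 0.3 to 0.6 without any transfer. Direct excitation adds a term proportional to the Venus-to-CFP expression ratio, which varies widely after co-transfection. Transfer between tagged receptors is usually modest, so the unwanted signal can easily match or exceed it. Averaging over cells and transfections only makes the biased value more precise.

To correct it, image CFP-only and Venus-only cells at identical settings. The first gives a, the FRET-to-donor channel ratio, and the second gives b, the FRET-to-acceptor channel ratio. For each co-expressing cell, calculate corrected FRET = FRET − a × donor − b × acceptor, using background-subtracted intensities. Converting that to an efficiency needs a calibrated CFP-Venus tandem or acceptor photobleaching, and attributing it to dimers needs comparison with a non-interacting membrane pair at similar expression.

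As planned, your value will substantially overstate energy transfer, will vary with relative expression, and will be clearly positive even if the receptors never interact.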